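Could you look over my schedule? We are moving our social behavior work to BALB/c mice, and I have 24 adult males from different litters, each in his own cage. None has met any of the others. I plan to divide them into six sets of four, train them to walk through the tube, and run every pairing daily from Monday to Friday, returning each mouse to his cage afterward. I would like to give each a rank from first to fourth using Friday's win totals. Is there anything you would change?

Friday's totals could label noise as rank, since even coin flips produce a leader. When singly housed strangers meet only in the tube, expect winners to keep reversing through the week. Brief contests probably reveal dominance while offering too little territorial interaction to establish it. The main change is to supply that interaction first.

1. Match each set within two weeks of age and about two grams. Keep the males singly housed for five to seven days beforehand and throughout.
2. Stage resident-intruder encounters under dim red light. Every pair meets twice, once in each male's home cage, for 30 to 60 minutes. That makes n(n−1) encounters, or twelve per set over about six days. Watch them, and separate animals at risk of injury.
3. Time fleeing, avoidance, curling up and upright fending. Calculate A/(A+B), where A is a male's defensive time and B is his opponent's. Expect higher shares to go with lower rank. This ratio is a better guide than raw duration, attacks or weight in matched sets.
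4. Run tube tournaments for at least seven days, with two round robins daily and the animals' order reversed in the second.
5. Plot Elo ratings, which move most after upsets. Score stability between successive round robins from zero, when all ranks change, to one, when none do. Count each pair's consecutive repeated outcomes, resetting to zero at a reversal and capping at four. Compare both scores with simulated coin-flip contests.
6. Accept an order only after it holds for at least four round robins. The top male will probably be steadiest, so examine the bottom one separately.

This advice rests on C57BL/6J males in one laboratory, and results elsewhere are mixed, so BALB/c needs its own validation. Measure your reversal rates, and keep some time-matched sets on tube testing alone to see whether practice would have settled them anyway.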